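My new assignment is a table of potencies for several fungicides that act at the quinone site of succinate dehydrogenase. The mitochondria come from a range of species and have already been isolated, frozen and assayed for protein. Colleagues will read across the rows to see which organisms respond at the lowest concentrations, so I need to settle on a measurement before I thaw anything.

Any quinone I add will compete with these compounds and make them seem weaker, which rules out the routine decylubiquinone and dye assay. I will rely on endogenous quinone and titrate succinate:cytochrome c reductase, watching 550 nm with cyanide blocking reoxidation.

Enzyme loading moves the IC50 too, so every cuvette gets the same uninhibited succinate dehydrogenase activity.

My readout passes through complex III, so each table entry needs a companion glycerol-3-phosphate:cytochrome c reductase curve, also without extra quinone. If its IC50 is far higher, I can credit succinate dehydrogenase. If it is close, I will flag possible complex III involvement.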